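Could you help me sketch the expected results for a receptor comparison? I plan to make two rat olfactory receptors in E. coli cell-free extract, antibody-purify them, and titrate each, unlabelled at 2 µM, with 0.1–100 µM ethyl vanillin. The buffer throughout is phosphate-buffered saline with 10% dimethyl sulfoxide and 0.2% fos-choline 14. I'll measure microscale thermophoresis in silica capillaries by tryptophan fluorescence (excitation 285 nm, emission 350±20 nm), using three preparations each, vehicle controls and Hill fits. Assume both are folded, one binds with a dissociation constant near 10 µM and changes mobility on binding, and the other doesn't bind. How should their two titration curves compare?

The binder should give a sigmoidal curve against log concentration, with a midpoint near 11 µM and a Hill slope near 1, while the non-binder should stay flat at its vehicle value, within noise.

The midpoint sits slightly above the dissociation constant because half-saturating 2 µM receptor uses up 1 µM of ligand. For single-site binding, sketch roughly 1% occupancy at 0.1 µM, 8% at 1 µM, 48% at 10 µM and 91% at 100 µM, so the upper plateau will be approached without quite being reached. Whether the signal rises or falls depends on how binding changes mobility.

Could ethyl vanillin's own fluorescence mimic binding? It absorbs at 285 nm, but would need to rival the receptor's tryptophans in your 330–370 nm window, and aromatic aldehydes of this kind are very weak emitters in water. Its absorbance across a narrow capillary is also small, roughly a few hundredths at the top dose, and steady attenuation cancels in the hot-to-cold fluorescence ratio. Neither effect should obscure the contrast between your receptors.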